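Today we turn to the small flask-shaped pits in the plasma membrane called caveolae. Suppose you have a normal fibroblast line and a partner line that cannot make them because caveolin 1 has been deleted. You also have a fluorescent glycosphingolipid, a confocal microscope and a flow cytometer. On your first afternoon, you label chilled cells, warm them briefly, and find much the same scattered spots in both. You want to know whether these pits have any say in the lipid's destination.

That afternoon cannot settle it. Caveolae bud slowly, and only about a twentieth of caveolin sits on endosomes, so other routes probably account for most of those spots. To expose a slow, minor pathway, you keep supplying lipid for hours. A longer wait after a cold pulse adds none, so don't count on it as a substitute.

Here is the step to remember. Incubate with 5 µM albumin-complexed BODIPY-lactosylceramide or BODIPY-GM1 for 3 hours at 37 °C, with the probe there the whole time. Then wash and chase for 1 hour at 37 °C without it.

Late in the chase, add 20 nM LysoTracker Deep Red, and image the living cells. Subtract background, and divide each cell's BODIPY intensity inside the LysoTracker mask by its total. Slide one channel over by more than a punctum's width to see how much overlap chance provides. Use the cytometer to measure total retained probe.

Alongside, repeat cold binding and 15-minute uptake. You want these to match, because that argues against unequal labeling or early trafficking. After loading, you expect a perinuclear, Golgi-like pool in normal cells. Knockouts should largely lose it, gain bright lysosomal puncta and hold more lipid.

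Could the dye be responsible? Give 5 µM unlabeled GM1 with 0.2% albumin for 3 hours, and seek inclusions with 0.5 µM Nile red or electron microscopy. Could breakdown be faulty? Examine probe metabolism by thin-layer chromatography and lysosomal function with a cathepsin substrate. Both should be similar between genotypes.

The support is mostly qualitative, from a few immortalized mouse clones, and other groups get mixed results. Test several clones yourselves, restore caveolin 1 if you can, and use a Golgi marker. In a new cell type, vary dose and duration separately, since their contributions are unresolved. Finally, this assay gives no initial uptake rate, and its relevance to ordinary lipid levels or whole animals is unestablished.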